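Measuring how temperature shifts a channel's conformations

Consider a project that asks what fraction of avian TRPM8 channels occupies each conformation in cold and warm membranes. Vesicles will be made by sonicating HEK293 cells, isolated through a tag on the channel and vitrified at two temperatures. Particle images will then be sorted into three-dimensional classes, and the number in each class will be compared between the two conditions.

Class counts depend on each image being clear enough to assign. Vesicles of this kind have poor signal-to-noise when purified only by affinity capture, and noisy particles are easily misassigned or rejected. The comparison therefore begins with size exclusion chromatography, which greatly improves contrast and distribution, although the reason remains uncertain.

Keep the purification cold. Bring the eluate to 0.5 ml in a 100 kDa concentrator, centrifuge for 2 minutes at 10,000g and load the supernatant onto a Superose 6 Increase 10/300 equilibrated in elution buffer. Collect the void peak, usually at 8.5–9 ml. This differs from work on detergent-solubilized channels, where the void typically contains aggregates and the included peak is kept. Reconcentrate to about 30 µl and proceed at once to grid preparation at the two temperatures.

The column does not remove conformational heterogeneity. When micrographs are clear and a mobile domain remains blurred, the appropriate response is classification or stabilization of one state. For this project, draw both sets of grids from the same fresh void pool, and confirm good contrast before counting classes.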